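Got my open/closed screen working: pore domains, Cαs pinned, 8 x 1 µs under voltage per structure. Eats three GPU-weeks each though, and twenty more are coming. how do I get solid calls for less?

Unpin the Cαs, screen on pore hydration first, and save the voltage runs for structures that need them. A wide hydrophobic pore may dry only once its helices move slightly inward, so pinning can make a closed channel conduct. Recheck your existing open calls too.

1. Run HOLE or CHAP on everything. It takes minutes and flags steric blocks and likely hydrophobic gates.

2. Run three replicas without voltage, starting wet, with 50 ns restrained and at least 200 ns free. Call it closed if the gate ends up occluded or much drier than an identically treated open control in every replica. It needn't empty. If replicas disagree, extend them and add a dry start.

3. Give wet or flickering pores 4 x 250 ns unrestrained under voltage, since a wet pore can still exclude ions. Call it open at about ten complete crossings spread over several replicas.

4. Extend only the undecided ones, to a cutoff chosen beforehand. Zero crossings in 1 µs at 300 mV puts conductance below about 1.6 pS at 95% confidence, assuming independent events. Judge that against your open control, because force fields can underestimate conductance severalfold.

If half need voltage, twenty structures come to about ten GPU-weeks before extensions, down from sixty. Test the shorter voltage runs for free by truncating your existing trajectories, and confirm that a couple of dewetted pores carry little current. If your open controls manage only a few crossings per microsecond, try about 500 mV, checking that the bilayer holds and a closed control stays dry, since strong fields can wet gates.

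For throughput, use hydrogen mass repartitioning with 4 fs steps if you don't already, and benchmark two to four replicas per GPU under NVIDIA MPS. For stubborn cases, umbrella sampling an ion through the gate alone usually tells you more than waiting for crossings.

Truncated pores can also collapse artificially, so check that any narrowing is modest, reproducible and absent from the open control, and watch for invading lipids. Rerun borderline structures with alternative gate rotamers, and report any that flip as indeterminate.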